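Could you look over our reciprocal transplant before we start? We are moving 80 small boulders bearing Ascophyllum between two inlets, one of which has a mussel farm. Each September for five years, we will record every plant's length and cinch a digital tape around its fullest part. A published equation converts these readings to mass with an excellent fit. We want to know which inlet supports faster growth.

Move the tape down before you collect your baseline. Mussels may settle in those canopies, and a digital tape includes trapped shells just as a cloth one does. Heavier settlement in one inlet would then look like faster growth. Freeing shoots from the byssus threads breaks them, so cleaning would bias the comparison too.

Instead, take the circumference of all shoots 2–3 cm above each holdfast (c), at constant tension, along with maximum length (L). Note fouling without disturbing it.

You will need your own equation. Take those readings on roughly 200 spare plants drawn from both inlets, then cut, clean and weigh them. Regress ln(mass) on ln(L × c), test whether the inlets differ in slope before pooling, and correct for bias when back-transforming.

Expect a poorer fit than the published one, and rely on group totals more than single plants. The benefit is a reading you can still take after heavy settlement. Inflation and breakage are field observations of unknown size, so consider taping some fouled spares before and after cleaning.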